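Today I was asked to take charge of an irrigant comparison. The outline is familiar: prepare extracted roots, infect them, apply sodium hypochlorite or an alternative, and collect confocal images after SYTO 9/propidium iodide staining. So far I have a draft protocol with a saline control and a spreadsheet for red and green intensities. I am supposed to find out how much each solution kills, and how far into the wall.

These images form wherever dye settles, and that can include the tooth itself. Hypochlorite attacks collagen, with EDTA adding to the erosion, so even sterile dentin may come out red. Because the damage tapers with distance from the canal, I could mistake it for declining antibacterial action. My saline group would give no warning, since it lacks that damage.

I will therefore keep hypochlorite out of preparation entirely, using saline for instrumentation, brief sonically activated 17% EDTA, and an ultrapure water rinse. Where hypochlorite is the treatment, red/total may exaggerate killing.

Only one group has described this, largely qualitatively, so I need my own check. Each complete treatment gets bacteria-free roots, viewed at the same settings, depths and levels as infected ones. I will score only bacterial signal within tubules under high magnification, ignoring haze and stained walls, and confirm that those blanks score near zero. If I cannot tell the signals apart, I will call the images confounded and let culture counts answer the question.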